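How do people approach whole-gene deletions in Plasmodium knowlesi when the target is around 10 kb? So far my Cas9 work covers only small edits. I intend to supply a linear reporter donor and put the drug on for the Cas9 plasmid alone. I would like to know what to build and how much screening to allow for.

Build one guide aimed at the middle and a donor with 800 bp arms. Each arm ends up 5 kb from the break, but in this species distance erodes the edited share of survivors only gradually. Skip the 400 bp arms that suit small edits, because that far out they deliver few edits, and inconsistently. Doubling them repairs much of the damage, giving something like half edited, though the exact benefit is uncertain. The rest still carry the gene, so set up a modest cloning plate and keep clones with the reporter integrated and the gene gone.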